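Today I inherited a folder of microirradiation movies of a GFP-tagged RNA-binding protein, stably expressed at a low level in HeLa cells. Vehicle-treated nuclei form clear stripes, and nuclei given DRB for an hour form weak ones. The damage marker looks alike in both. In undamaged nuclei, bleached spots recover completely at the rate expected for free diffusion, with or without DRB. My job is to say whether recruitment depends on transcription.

Could DRB be changing how much protein is available? That matters when a factor spends most of its time in spliceosomes. Little is then free to reach a track, and an inhibitor can strengthen the stripe by releasing more. Here the bleaching shows a protein that already moves freely and gains no mobility from the drug. There is no sizeable engaged pool to release, so I can read the comparison directly.

I'll subtract background, divide each track's intensity by its starting value, and divide again by the corresponding ratio for the whole nucleus. Undamaged regions will give me the noise, and I'll check the GFP-only control. Then I'll compare peak enrichment between vehicle and DRB, treating independent imaging days as replicates.

If the reduction holds, I'll report that recruitment depends at least partly on ongoing transcription. Similar damage and unchanged mobility make a loss of binding sites the sensible reading. These movies cannot say whether those sites are nascent RNA, R-loops or another protein, so I'll leave that open.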